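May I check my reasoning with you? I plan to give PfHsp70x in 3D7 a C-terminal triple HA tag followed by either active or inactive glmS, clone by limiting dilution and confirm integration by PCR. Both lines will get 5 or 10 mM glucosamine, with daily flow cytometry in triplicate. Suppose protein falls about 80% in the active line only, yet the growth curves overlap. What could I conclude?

You could conclude that asexual blood-stage parasites grow normally in culture with only about a fifth of their usual PfHsp70x, over the period you follow them.

The protein falls only in the active line, so the ribozyme is doing its job, and the inactive line shows what glucosamine does to growth without a knockdown. With overlapping curves at both 5 and 10 mM, there is no detectable growth cost attributable to the depletion.

I do wonder whether adding the tag and ribozyme could slow the parasites before any glucosamine goes in. But both lines carry the same HA tag and essentially the same insert at the same locus, so any such cost is shared and drops out of the comparison. To hide a real requirement, the tag would have to disable the protein so thoroughly that removing it made no further difference. In that case, your viable, expanding clones would already be managing without its function, which would still point to the parasite needing little of it. So that doesn't change the reading.

I'd word the result as tolerance of an 80% knockdown, since the remaining 20% could be enough for a chaperone to do its work, and calling the gene dispensable would take a knockout. For your experiment, the finding is that substantial PfHsp70x depletion does not measurably impair asexual replication in vitro.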